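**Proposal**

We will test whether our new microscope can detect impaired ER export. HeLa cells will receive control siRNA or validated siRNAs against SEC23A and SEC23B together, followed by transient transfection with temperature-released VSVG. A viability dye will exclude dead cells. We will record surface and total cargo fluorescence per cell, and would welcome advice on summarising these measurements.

**Review**

Dead cells could mimic failed transport, but your dye removes them.

I also considered that most cells will be lightly burdened, since undemanding conditions can conceal a partial defect. Seedlings slightly short of auxin, for example, grow nearly normal roots on flat plates in steady light. Such concealment requires enough remaining function to meet the demand. With SEC23A alone depleted, SEC23B probably provides it, so inhibition is about 10% in modest expressers against 30% in bright ones.

You are depleting both paralogs, however, which inhibits transport even at ordinary loads. The usual summary will serve. Divide each cell's background-corrected surface signal by its background-corrected total, match expression between conditions, and calculate one average per condition and replicate. Compare those averages across independent experiments.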